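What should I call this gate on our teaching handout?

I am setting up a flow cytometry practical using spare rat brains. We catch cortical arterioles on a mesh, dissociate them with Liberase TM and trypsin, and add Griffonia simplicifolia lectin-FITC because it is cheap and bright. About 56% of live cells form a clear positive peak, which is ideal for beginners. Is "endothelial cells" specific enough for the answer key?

Best answer: In rat brain arterioles digested this way, the lectin labels vascular smooth muscle and leaves CD31-positive endothelium unstained, even though it marks endothelium in mouse brain. Your key would probably teach the wrong cell type. Write "Lectin-positive cells, presumptive vascular smooth muscle" instead.

Results vary between labs, so co-stain a spare aliquot with anti-CD31-PE before class. Two separate single-positive populations support that label, and students can count endothelium from the CD31 gate. If many cells carry both stains, the lectin alone cannot identify smooth muscle in your preparation.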